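I could easily have read a failed influenza typing PCR as meaning that a pig swab held little virus. Yet rich samples fail too, while another viral gene amplifies. The primers, validated mostly on bird viruses, probably mismatch the pig lineages. My note from this is that signal reflects how well a detector fits, as well as how much is there.

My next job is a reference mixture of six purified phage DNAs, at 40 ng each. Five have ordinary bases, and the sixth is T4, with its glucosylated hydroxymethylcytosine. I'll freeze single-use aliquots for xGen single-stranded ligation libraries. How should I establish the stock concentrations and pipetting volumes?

I need one scale for two kinds of molecule, and anything that works by binding may shortchange the atypical kind. If I reach for Qubit, its dye stands in for the primers, its standard for the bird viruses, and T4 for the pig lineage. I would think the stock dilute and pipette too much.

The size has to be looked up: T4 apparently reads about threefold low, probably through interference with the dye. Ligation recovers it reasonably well, so I'd get roughly two to three and a half times the intended share. It is multiple displacement amplification that loses it badly.

I can't redesign a dye as I could primers, so I'll change the measurement. I'll clear out RNA and free nucleotides, read every stock by absorbance and fluorescence, and look for an unusually high ratio in T4. Then I'll calculate the 40 ng volumes from absorbance.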